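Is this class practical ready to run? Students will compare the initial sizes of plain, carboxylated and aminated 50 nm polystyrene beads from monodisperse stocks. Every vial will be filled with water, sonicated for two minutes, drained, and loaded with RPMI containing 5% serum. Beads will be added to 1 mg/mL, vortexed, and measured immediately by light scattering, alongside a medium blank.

Many people would worry about serum cancelling the aminated beads' charge, but you measure immediately, when vortexed beads are still mostly single despite a zeta potential near zero.

What caught my eye was an identical sonication step in a comparison of three surfaces. Uniform handling can push one material beyond what it tolerates and make it look inherently worse. In this medium, sonication can aggregate aminated beads at settings that leave the others dispersed, and your students would then blame the serum.

For that to happen, the beads have to be there while the sound is on. In your sequence, the sonicator only cleans vials containing water. The beads arrive afterwards and meet nothing harsher than the vortexer, so there is no opportunity for sonication to clump them. Run the practical as it stands.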